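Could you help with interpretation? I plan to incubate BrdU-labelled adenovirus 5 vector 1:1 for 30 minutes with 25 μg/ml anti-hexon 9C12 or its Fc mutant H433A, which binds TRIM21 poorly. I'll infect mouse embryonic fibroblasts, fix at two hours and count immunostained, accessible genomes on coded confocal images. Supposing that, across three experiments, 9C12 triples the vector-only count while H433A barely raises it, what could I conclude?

Let's start with what makes a spot. Anti-BrdU must reach labelled DNA, so, with staining that leaves intact capsids closed, we are counting genomes whose capsids have opened.

Could we get extra spots without extra exposure? An anti-mouse secondary might recognise 9C12 on intact particles. But H433A should coat those particles and stain equally well, so both antibody arms would rise. Its near-baseline count leaves little room for that artefact.

Could 9C12 simply deliver more virus? We would need roughly threefold greater uptake that also disappears with one Fc substitution. Both antibodies bind the same hexon site and should aggregate particles similarly, and fibroblasts lack the classical Fc gamma receptors of phagocytes, so that is unlikely. Exposed genomes might also be degraded before fixation, but that would tend to shrink the increase.

We can therefore conclude that 9C12 increases accessible vector genomes about threefold at two hours, in a way that requires its intact TRIM21-binding site. The likeliest explanation is TRIM21-driven capsid disruption, which TRIM21-knockout cells could confirm directly. The count is a snapshot of exposure, so it doesn't tell us whether those genomes are subsequently sensed, destroyed or expressed.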